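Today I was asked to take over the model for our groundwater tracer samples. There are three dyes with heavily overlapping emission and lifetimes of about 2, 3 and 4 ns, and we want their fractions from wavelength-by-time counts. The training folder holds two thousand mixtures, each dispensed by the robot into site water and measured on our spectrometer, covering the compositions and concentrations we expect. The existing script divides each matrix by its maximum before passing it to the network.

These training mixtures were physically made and measured. With such similar spectra, I would worry if they were sums of pure references, since the network could learn spectral details that real mixtures don't reproduce. Then I would equalize the decay heights and remove dim channels. Here, whatever mixing does to the spectra is already in the training data.

I'll keep the single scale factor, apply it to training and field samples alike, and train as planned. Holding out whole preparation batches will give me an error estimate from real mixtures.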